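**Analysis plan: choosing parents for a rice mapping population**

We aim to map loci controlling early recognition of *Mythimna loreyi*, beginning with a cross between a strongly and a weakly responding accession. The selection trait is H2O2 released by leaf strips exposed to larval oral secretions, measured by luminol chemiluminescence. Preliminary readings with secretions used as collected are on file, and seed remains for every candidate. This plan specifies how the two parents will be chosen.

Secretions will be dialyzed at a 3.5 kDa cut-off, and the candidates measured again, before any parent is selected. Crude material inhibits light output even at 1:500, so the preliminary readings could label a responsive accession as weak and misdirect the cross. Extra dilution would also reduce the stimulus, and heat is unlikely to remove the interference.

One clarified, unheated pool will be dialyzed overnight against several changes of cold water. The retained fraction will be tested at working strength without tissue, five minutes after a 2 µM H2O2 spike. Its signal gain divided by the gain in water should approach one. Otherwise, we will extend dialysis and calibrate in the same preparation.

After confirming elicitor activity, we will dose rested strips at 1:100, adjusted for volume gained, and sample at zero, one, three and five hours. Accessions will be ranked by their peak rise in calibrated H2O2 over baseline, less the matching rise in water controls.

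Because small elicitors may be lost, mapped loci will be interpreted as affecting responses to the high-molecular-weight fraction.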